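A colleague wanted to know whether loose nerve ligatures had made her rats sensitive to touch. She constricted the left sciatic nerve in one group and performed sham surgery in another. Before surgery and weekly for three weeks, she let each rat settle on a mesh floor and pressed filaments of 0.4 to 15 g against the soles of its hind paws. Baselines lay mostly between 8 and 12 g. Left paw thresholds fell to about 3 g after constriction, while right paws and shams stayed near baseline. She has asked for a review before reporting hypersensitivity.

Her method is appropriate, and her reading is right.

A series ending at 15 g causes trouble when rats are tested on the chin while eating from the tester's fingers, which keeps them from investigating the filament. Those thresholds average about 16–32 g and call for filaments up to 40 g. The uninjured side of the chin can also become less responsive after surgery, mimicking hypersensitivity on the injured side.

She tested the paws of resting rats, however, and their baselines fit inside her range. She needs neither hand feeding nor heavier filaments, and can continue with the usual procedure.

1. Let each rat settle until it stops exploring, and keep the tester blind to its group.
2. Use 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g filaments, starting at 2 g.
3. Press perpendicular to the middle of the sole until the filament bends. Count brisk withdrawal or flinching as positive, and repeat trials interrupted by walking.
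4. Step down after a positive and up after a negative, collecting six responses around threshold for each paw. If nothing evokes withdrawal, assign 15 g and flag it.
5. Calculate the threshold in grams as 10^(X + kδ). X is log10 of the final force, δ is the mean log step, about 0.22 for this set, and k is Dixon's tabulated value for the response pattern.
6. Compare each paw with its own baseline and with shams, treating the rat as the experimental unit.

That last comparison is already reassuring. The injured paw fell to roughly a third of its starting value while the opposite paw held steady, so the gap comes from a change on the injured side. She can report mechanical hypersensitivity, supported by her usual comparison of the groups over time.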